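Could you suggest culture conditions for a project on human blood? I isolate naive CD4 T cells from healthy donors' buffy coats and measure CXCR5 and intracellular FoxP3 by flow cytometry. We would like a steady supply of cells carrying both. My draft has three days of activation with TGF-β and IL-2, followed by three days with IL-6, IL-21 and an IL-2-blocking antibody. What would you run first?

In naive mouse CD4 cells, TGF-β induces both markers, with the cells' own IL-2 maintaining FoxP3. Extra IL-2 suppresses CXCR5, while your second-stage reagents strip away newly induced FoxP3.

I would therefore first try one culture on anti-CD3 and anti-CD28, with only TGF-β, anti-IFN-γ and anti-IL-4, all present from seeding. Titrate TGF-β around 5 ng/mL, leave IL-2 alone and stain on day 3.5.

Mouse cultures reach roughly 40% double-positives, but this may not transfer to humans. Run your draft alongside, and test suppression, since activated human cells can express FoxP3 without being regulatory.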